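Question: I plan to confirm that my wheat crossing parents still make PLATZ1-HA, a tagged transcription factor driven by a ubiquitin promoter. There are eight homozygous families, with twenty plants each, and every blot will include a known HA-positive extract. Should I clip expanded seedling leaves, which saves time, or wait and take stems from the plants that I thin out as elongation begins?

Best answer: Most people would worry about a failed antibody, but your positive extract will reveal that.

I would ask instead whether a single measurement of abundance can tell you that something is being made. A pool that drains as fast as it fills shows no gain. In yeast, a mutant can release extra protein from prion aggregates without raising the soluble level, because the aggregates keep capturing it.

Your inflow is translation, and the drain in leaves is probably the proteasome. A blank leaf lane could thus make a sound family seem silenced and cost you a parent.

Take the stems, nodes included. PLATZ1-HA can be undetectable in leaves despite abundant transcript, but it accumulates in early elongating stems and shoot apices, where the native gene is most active. Harvest every family at the same stage, alongside nontransgenic stems. If a family has transcript but no band, incubate its leaf protoplasts with 50 µM MG132 to inhibit the proteasome, and compare them with DMSO controls at zero, two and four hours. The cells must be alive, since inhibitor added at extraction comes too late.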